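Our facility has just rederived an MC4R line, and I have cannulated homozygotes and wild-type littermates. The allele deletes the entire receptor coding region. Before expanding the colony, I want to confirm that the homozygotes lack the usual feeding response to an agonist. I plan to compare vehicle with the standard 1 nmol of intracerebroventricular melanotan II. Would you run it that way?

Yes, I would. A strong dose misleads when a receptor is present and you are asking whether its sensitivity is normal, as with a humanized line. Abundant agonist can then compensate for lost potency. Your allele removes the whole coding region, so there is no weakened MC4R for the dose to rescue. One high dose suits a test for complete loss.

Confirm the genotypes and cannula placement, let the mice get used to handling, and record baseline feeding. Give vehicle or 1 nmol melanotan II two hours before the dark period, then weigh the food remaining after five hours. Express intake as a fraction of each mouse's baseline, since the knockouts will probably eat more to begin with. Test the genotype-by-treatment interaction.

Expect clear suppression in the littermates and little or none in the homozygotes. Melanotan II also activates other melanocortin receptors, so a small residual effect need not mean that MC4R remains. If the littermates fail to respond, check the peptide and its delivery before interpreting the knockouts.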